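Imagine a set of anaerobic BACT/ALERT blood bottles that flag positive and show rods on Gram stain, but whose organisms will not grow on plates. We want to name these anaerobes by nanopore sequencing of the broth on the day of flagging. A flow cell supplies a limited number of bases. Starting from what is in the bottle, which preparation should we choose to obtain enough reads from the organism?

During incubation, microbes multiply while the patient's cells do not. The human fraction of bases, h, typically ends up near a third.

From T sequenced bases, direct extraction gives T(1 − h) microbial bases, and perfect depletion gives T. The relative gain is h/(1 − h), or about 60% for h slightly above a third.

That assumes T is unchanged. Yet in at least one laboratory, impure MolYsis and QIAamp DNA Microbiome extracts take usable T to zero.

We therefore extract 1–1.5 mL of untreated broth with QIAamp BiOstic Bacteremia and subtract human reads in software.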